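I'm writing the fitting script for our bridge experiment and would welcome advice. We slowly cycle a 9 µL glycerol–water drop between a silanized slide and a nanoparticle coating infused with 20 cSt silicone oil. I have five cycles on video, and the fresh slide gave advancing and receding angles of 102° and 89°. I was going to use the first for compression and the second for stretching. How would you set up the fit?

Let the slide's angle vary with height. Oil can migrate across your bridge and form a ridge that pins on the slide, so don't assume it becomes slippery either. Your 13° range could roughly double, with both plateaus disappearing.

First extract radius and angle at each plate. Look for the infused end doing nearly all the sliding while the slide end stays put and changes angle, then fit using those measured values. Because the ridge evidence is indirect, check whether a sessile drop's angle range widens once oil reaches it.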